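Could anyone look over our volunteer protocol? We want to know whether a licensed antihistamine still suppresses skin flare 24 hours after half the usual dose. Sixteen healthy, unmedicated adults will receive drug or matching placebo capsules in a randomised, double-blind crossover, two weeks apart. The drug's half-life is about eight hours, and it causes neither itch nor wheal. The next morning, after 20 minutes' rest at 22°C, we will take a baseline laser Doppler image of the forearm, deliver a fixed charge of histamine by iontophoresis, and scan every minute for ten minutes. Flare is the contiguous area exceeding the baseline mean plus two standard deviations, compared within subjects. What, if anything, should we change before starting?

With an eight-hour half-life, roughly an eighth of the drug remains after 24 hours, and you are starting from half the usual dose. Suppression may therefore be modest, although receptor blockade in skin can outlast drug in plasma. A blinded crossover suits such an effect because each volunteer serves as their own control. On first reading, the protocol needs no repair.

What would most plausibly explain a misleading result from it? I would look first at the flare threshold, because the baseline is recorded after dosing. If the drug changed resting blood flow, it would move your measuring line as well as the response. But histamine contributes little to resting perfusion in healthy skin, and this drug provokes neither itch nor wheal. A flare also normally rises well above baseline, so a slight shift is unlikely to create or conceal a useful effect.

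Next, the iontophoresis current can itself dilate vessels, and an antihistamine might leave that component untouched. However, the charge is identical at both visits, and at ordinary settings the spreading flare should be driven mainly by histamine. Any contribution from the current should largely cancel in the paired difference. Variation in skin permeability between people is handled by the same pairing, while rest at a fixed temperature limits variation between visits.

Could the first treatment linger into the second? Two weeks is about forty half-lives, and also ample time for skin to recover from a brief challenge. Could you miss the response? Flare develops within minutes, so ten scans should capture its rise and approximate plateau. Sixteen paired comparisons are reasonable for appreciable suppression, although they could leave a very small effect unresolved.

I would go ahead with the design unchanged, and I am fairly confident that it will answer your question. My one precaution is to make sure the appointment sheet puts each challenge 24 hours after the capsule, at the same clock time in both periods, so that “the next morning” means what you intend.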